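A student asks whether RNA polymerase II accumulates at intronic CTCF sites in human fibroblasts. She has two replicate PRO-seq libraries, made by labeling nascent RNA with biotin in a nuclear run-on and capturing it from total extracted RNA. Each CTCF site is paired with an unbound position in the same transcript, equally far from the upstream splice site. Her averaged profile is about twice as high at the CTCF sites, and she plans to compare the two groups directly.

**1. When can a bump at CTCF sites come from sample preparation, and does that apply here?**

In ChIP-seq, reads come from fragmented, solubilized chromatin. Accessible sites can yield two to three times more DNA before immunoprecipitation, so ChIP must be compared with input at both test and control sites. Her reads, however, come from nascent RNA. No step selects DNA fragments by how readily they leave chromatin, so that bias is absent. She needs no chromatin input, and her direct comparison is appropriate.

**2. How should she carry out the comparison?**

She should first map both libraries identically and reduce each read to the position of the RNA's 3′ end, which marks the polymerase. Next she should orient every window in the direction of host gene transcription, separate the strands, and drop pairs that map poorly or overlap annotated start sites.

She can then bin the sense-strand counts and plot the averages for CTCF sites and controls. For each position, she should count reads in a central window and in two flanks of the same combined width. Dividing the summed center-to-flank ratio at CTCF sites by that at controls gives the relative accumulation. Resampling whole genes, with pairs kept together, supplies a confidence interval. Finally, she should check that the replicates agree and that a few heavily transcribed genes do not dominate the average.

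**3. What may she conclude?**

A reproducible sense-strand peak, with an interval above one, shows that engaged polymerase is denser at these sites, as expected for pausing or slowing. She should inspect the opposite strand, because divergent peaks would suggest initiation at an intronic enhancer. The average does not show that every site behaves alike, and establishing CTCF as the cause would require removing the protein or its motif.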